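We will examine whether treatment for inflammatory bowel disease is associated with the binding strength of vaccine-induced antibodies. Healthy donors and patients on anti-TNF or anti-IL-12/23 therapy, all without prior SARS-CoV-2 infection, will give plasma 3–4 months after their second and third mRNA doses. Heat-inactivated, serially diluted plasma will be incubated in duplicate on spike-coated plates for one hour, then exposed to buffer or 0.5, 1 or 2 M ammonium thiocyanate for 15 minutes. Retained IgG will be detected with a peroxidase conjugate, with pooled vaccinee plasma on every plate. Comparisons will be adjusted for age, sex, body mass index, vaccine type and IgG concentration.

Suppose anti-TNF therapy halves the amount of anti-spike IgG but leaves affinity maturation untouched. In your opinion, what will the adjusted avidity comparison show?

Avidity should be similar in anti-TNF patients and healthy donors, because thiocyanate resistance measures the fraction of bound IgG retained. Serial dilution and adjustment for concentration account for the halved amount.

Since avidity matures with time, unequal sampling intervals could disturb that comparison. However, one group would have to be bled consistently later, and everyone shares the same one-month window. By three to four months maturation is gradual, so a week or two should add only slight scatter.

The expectation holds. The adjusted comparison should show no meaningful anti-TNF difference at either visit, with avidity probably higher in both groups after the third dose.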